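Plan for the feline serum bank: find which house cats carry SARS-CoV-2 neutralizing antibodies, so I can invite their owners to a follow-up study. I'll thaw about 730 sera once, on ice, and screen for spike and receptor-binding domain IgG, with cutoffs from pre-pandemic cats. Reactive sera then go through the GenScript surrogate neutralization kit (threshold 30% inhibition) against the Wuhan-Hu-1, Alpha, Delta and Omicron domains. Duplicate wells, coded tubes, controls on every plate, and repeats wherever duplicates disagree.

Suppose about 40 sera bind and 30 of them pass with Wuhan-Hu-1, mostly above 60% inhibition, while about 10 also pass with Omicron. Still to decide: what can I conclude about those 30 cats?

Let's imagine we invite these 30 owners and later find that their cats' banked sera do not neutralize virus, although every plate control passed. Where could we have gone wrong? The step our controls cannot see is the jump from blocking an isolated domain's binding to ACE2 on plastic to blocking entry into cells.

For that to overturn our list, many sera would have to compete well on the plate yet do nothing against virus. But this binding step is the one the virus needs, and antibodies that block it are a major source of neutralization. The competition format also works without a species-specific secondary antibody. Most of our sera exceed 60% inhibition, twice the threshold, so disagreement should be concentrated among the few near 30%. The kit can miss antibodies that neutralize at other sites, but that would leave cats off our list without undermining those on it.

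Could something else in cat serum give the signal, such as antibodies to feline coronavirus? That is a distantly related alphacoronavirus which does not use ACE2, and our pre-pandemic cutoffs should already reflect such background. An interfering factor would have to produce both domain-specific IgG reactivity and strong receptor blocking, which is unlikely across dozens of cats. One thaw on ice will do little to IgG.

We can therefore conclude that these 30 cats, about 4% of the bank, very likely carried SARS-CoV-2 neutralizing antibodies when sampled, most plausibly from past infection, and we can invite their owners. We should report them as positive by surrogate neutralization, flagging any borderline values. Having only ten pass with Omicron fits its antigenic distance from earlier strains, but does not identify the infecting variant. The results do not establish current infection or protection, and cell-based titres can wait for the follow-up study.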